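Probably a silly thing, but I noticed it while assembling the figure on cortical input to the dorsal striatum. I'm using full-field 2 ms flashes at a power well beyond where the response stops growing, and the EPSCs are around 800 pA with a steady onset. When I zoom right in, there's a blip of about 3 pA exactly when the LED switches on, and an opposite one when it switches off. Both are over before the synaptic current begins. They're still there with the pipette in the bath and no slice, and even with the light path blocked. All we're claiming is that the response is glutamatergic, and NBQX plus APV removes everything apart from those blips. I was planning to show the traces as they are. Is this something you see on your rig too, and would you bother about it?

I wouldn't bother about it, and showing the traces as they are is the right choice. Small blips like these are common on rigs with LEDs. The driver switches a large current very quickly, and a little of each edge couples into the headstage, giving transients of opposite sign at onset and offset.

You've already done the checks that matter. Their presence without a slice rules out anything biological, and their persistence with the light blocked shows that they're electrical pickup, rather than light striking the electrode wire. At 3 pA they're under 0.5% of your response, and they end before the EPSC starts, so they don't affect your measurements. The block by NBQX plus APV supports your claim that the response is glutamatergic.

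They'll probably be invisible at the scale of the figure. If they show in the drug trace, add a line to the legend: "Small transients at light onset and offset are electrical artifacts from LED switching." Keep a blocked-light sweep on file in case a reviewer asks.

If you later study currents of only a few picoamps, routing the LED cable away from the headstage and grounding its shield will usually shrink the pickup. For this figure, you can carry on as planned.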